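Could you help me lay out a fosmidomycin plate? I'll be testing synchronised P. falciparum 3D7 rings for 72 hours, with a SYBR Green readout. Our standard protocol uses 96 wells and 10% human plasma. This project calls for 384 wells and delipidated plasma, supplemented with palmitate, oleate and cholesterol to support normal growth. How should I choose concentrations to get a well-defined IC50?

Start from the fact that you're inhibiting an internal supply while altering the surroundings. Cells that can get the same thing from outside tolerate such a block, and untreated growth won't warn you. Some inhibitors of interferon signalling impair blood stem cells in one medium yet seem inert in another, possibly because cytokines there replace the lost signal.

Your parasites make isoprenoids but also salvage them as prenols, which your supplements can't replace. With less to salvage they'll be more sensitive, and your standard series could miss the low-dose plateau.

Plasma at only 10% blunts fosmidomycin, probably through geranylgeraniol, so plan on a roughly threefold lower IC50 after delipidation. Centre on one third of your usual value, pilot twofold steps spanning sixteenfold each way, and adjust until both plateaus appear. Run the same donor's whole plasma alongside. Don't describe the new value as salvage-free, or turn to lipid-rich albumin to get one, as both media still permit salvage.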